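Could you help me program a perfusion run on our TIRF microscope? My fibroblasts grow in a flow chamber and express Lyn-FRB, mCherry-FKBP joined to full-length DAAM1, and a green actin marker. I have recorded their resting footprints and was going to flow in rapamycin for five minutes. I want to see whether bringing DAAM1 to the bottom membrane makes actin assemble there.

Add a release step, because DAAM1 held on actin may scarcely reach the anchor with rapamycin alone, whichever microscope you use. Fill one reservoir with warm medium containing 1 µM rapamycin and 500 nM latrunculin A, and perfuse for roughly 15–20 minutes, until actin foci form and membrane mCherry rises. Then switch to a reservoir with 1 µM rapamycin only, flushing three times within three minutes. Keep recording throughout, since filaments start returning in two to three minutes. This timing has had little testing, so tune it in a spare chamber.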